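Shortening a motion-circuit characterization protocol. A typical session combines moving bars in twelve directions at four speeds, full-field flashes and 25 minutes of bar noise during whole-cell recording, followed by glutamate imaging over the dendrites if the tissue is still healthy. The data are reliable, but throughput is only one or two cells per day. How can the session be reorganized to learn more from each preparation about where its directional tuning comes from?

I'd make imaging individual inputs the main experiment and cut most of the direction and speed grid. Untuned inputs can in principle create tuning through differences in receptive field size, orientation or surround, which whole-cell noise maps can miss because they pool overlapping inputs.

Start with eight directions at one speed and three repeats, about three minutes, to find the preferred axis. Run only preferred and null at your four speeds after that.

Move the long noise run to glutamate imaging, during recording if the rig allows, or before breaking in. Allow the tissue to adapt to the laser first. Use small regions spanning the preferred axis and 20 µm bars perpendicular to it, stopping when split-half maps agree. Add orientations to separate size from elongation, and moving bars to catch already tuned inputs. Plot kinetics, width and surround against position. Check whether the summed inputs predict motion responses, then equalize each property in that model to see which matters.

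Imaging glutamate misses inhibition, so in voltage clamp, record near the chloride and cation reversal potentials, about minus 60 and 0 mV, to separate tuned excitation, tuned inhibition and timing differences. Five minutes of narrow flashed bars can cover postsynaptic timing, with a few full-field flashes as a health check. If their delayed sum doesn't predict the motion response, paired flashes can locate the interaction. Subsample your existing noise recordings first, as five to ten minutes may give an adequate postsynaptic map.

Save drugs for each preparation's last cell. If simultaneous work lowers your yield, image many sites first and patch only the most informative cells.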